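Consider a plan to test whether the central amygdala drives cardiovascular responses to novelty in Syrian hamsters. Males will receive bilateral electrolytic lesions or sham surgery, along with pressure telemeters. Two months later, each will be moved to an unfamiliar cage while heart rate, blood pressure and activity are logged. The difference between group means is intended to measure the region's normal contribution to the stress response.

The stimulus here, a strange cage, is also where mice lacking central amygdala GABAergic neurons tend to seize. After bilateral diphtheria toxin A ablation, essentially all males are epileptic by two months, and more than a third die by four. If that reflects lost inhibitory feedback to the posterior basolateral amygdala, an electrolytic lesion in hamsters could conceivably do likewise.

Let p be the fraction of recording time spent in seizures or recovery, S the mean reading then, and B the mean otherwise. The lesioned mean is pS + (1 − p)B. Subtracting the control mean C gives (B − C) + p(S − B). The planned interpretation silently sets p to zero.

To examine that assumption, film both groups through a cage transfer at two months, assign modified Racine scores blind, and review unexplained deaths. Video can underestimate p, so seizure signs or unexplained stillness call for trying synchronized video and EEG during the telemetry session in a subset of each group. Omitting seizures and recovery then estimates B − C, which may itself include chronic epilepsy. We therefore score the transfers before interpreting the means.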